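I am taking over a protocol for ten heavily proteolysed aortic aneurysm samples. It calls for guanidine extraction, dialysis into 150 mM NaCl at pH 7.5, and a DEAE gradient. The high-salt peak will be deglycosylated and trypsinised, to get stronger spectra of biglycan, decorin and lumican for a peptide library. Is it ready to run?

Keeping one fraction of damaged tissue makes me pause, since a cleanup can carry off the very thing being sought. Rinsing salt from soil minerals, for instance, also strips away carbon that was to be measured.

To lose signal here, enough target would have to elute early to cancel the enrichment. That happens to the G1 domains of versican and aggrecan, which proteases separate from their charged chains. But my list contains only three small proteoglycans, and in this tissue, under these conditions, all three gain about fivefold or more in the high-salt peak.

The protocol can run as written. I'll locate the late peak by absorbance and glycosaminoglycan assay, pool it at roughly 650–900 mM NaCl, and digest it for the library.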